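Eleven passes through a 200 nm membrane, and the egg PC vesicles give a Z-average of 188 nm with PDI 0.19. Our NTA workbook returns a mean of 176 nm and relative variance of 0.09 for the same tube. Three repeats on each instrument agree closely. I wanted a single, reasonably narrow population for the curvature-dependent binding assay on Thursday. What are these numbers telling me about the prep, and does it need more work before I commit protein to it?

The mean sizes agree, but don't call the prep narrow yet. PDI 0.19 suggests a moderately broad population, and NTA relative variance usually lies within about 0.05 of PDI.

First check whether the workbook converts to intensity weighting. For red-laser DLS at 90°, thin-shell conversion can roughly halve the variance while barely moving the mean, probably by suppressing both tails. A forced lognormal fit also narrows it. Use the number-weighted, iterative maximum-likelihood distribution and recalculate (SD/mean)². A result near 0.19 supports the broader reading. If 0.09 stands, run beads on both instruments and look for aggregates inflating PDI.

Neither summary proves a single population, so look at the unconverted NTA histogram and DLS intensity plot. If each shows one peak without a substantial large-particle tail, I'd use the prep for comparison with much smaller vesicles.

To resolve modest curvature differences, you need something tighter. Do five to ten freeze-thaw cycles, then 21 passes through two stacked fresh membranes, and remeasure. A 100 nm membrane gives a narrower, more unilamellar population if that size suits your design.

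Vesicles extruded at 200 nm often retain inner bilayers, which neither instrument reveals. Equal total lipid can therefore mean less accessible surface than in smaller vesicles, mimicking a curvature preference. Freeze-thawing helps, and dithionite quenching of a parallel NBD-labelled prep estimates the exposed fraction. Keep the stock at 4 °C under argon or nitrogen, and repeat the DLS on Thursday before adding protein.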